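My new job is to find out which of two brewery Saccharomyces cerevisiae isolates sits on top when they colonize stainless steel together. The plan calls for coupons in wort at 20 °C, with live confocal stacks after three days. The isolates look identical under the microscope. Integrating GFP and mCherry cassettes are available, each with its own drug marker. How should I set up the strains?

The quickest design gives one cassette to each yeast. But then the two populations differ both in what they are and in what I have done to them. When a tracer is tied to one subject like that, anything it changes gets credited to the subject. Trying it on the other subject is no guarantee, because the two may respond differently.

My readout is height. If a cassette turned a flat grower into one that forms mounds, I could report that it naturally overgrows its partner. If it flattened a mound former, I could report the reverse.

I have no evidence that these cassettes do either. What prompts the thought is Streptococcus mutans, where an mCherry construct can clump one clinical isolate and leave another's structure alone. That observation is qualitative, and nobody knows which part of the construct is responsible. It justifies a check in yeast without predicting the outcome.

So I'll make both isolates in both colors and look at each alone before picking a pair. Equal growth and attached biomass wouldn't show that the shapes are preserved. With the untagged parents, that means six cultures, repeated in three independent runs, with one counterstain in a third channel and five stacks per coupon. Any version whose coverage, thickness or clump size consistently falls outside its parent's replicate variation is out, green included. I'll mix a passing pair 1:1, or change the reporter or vector if there isn't one.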